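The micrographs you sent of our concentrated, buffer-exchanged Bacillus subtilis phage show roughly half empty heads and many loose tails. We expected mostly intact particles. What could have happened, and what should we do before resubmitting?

Most likely the particles were damaged during concentration or buffer exchange. Empty heads with loose tails fit virions that have broken and lost their DNA, although images alone can't show when that happened. I'd consider these causes, in order:

1. The buffer may have destabilized them. Many Bacillus phages need divalent cations, and EDTA or a sudden drop in salt can empty heads. Try 50 mM Tris at pH 7.5, 100 mM NaCl, 10 mM MgCl2 and 2 mM CaCl2, dialyzing stepwise if coming from CsCl or high salt.
2. Concentration may have been too rough. Hard pelleting, pumping, foaming and spinning filters nearly dry can all break particles. Use short spins at about 1,500 g in a 100 kDa filter, keep the membrane covered and avoid vortexing.
3. The lysate may already have contained unassembled heads and tails, which concentrate along with the phage. A density gradient will separate those from intact particles.
4. Our staining may have contributed, since uranyl acetate is acidic and drying stresses capsids. We can compare it with neutral ammonium molybdate on any remaining sample.

The quickest check is to compare total PFU, meaning titer times volume, before and after processing. A loss of half or more supports processing damage, while good recovery points to the lysate or the grid. To separate buffer from handling, dilute some lysate a hundredfold into your old buffer and the one above, leave overnight and titer both.

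For resubmission, please send about 50 µL of fresh prep at 1e10 PFU/mL or more, chilled but never frozen, with the titers and buffer recipe. Include some clarified starting lysate so that we can compare before and after. If it is already near that titer, we can try washing it on the grid and skip concentration altogether.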